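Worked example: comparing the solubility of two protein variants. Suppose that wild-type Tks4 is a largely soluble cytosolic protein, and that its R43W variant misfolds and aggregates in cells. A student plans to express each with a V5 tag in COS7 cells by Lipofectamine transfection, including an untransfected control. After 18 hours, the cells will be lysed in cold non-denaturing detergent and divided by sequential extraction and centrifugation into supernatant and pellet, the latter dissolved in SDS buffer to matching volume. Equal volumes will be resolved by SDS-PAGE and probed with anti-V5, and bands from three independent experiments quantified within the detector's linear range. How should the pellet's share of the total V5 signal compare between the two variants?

Let's start with where each form of the protein goes. Cold non-denaturing detergent opens the membranes and releases soluble cytosolic proteins, while large aggregates generally survive and sediment. SDS then brings the pelleted material into solution for the gel. Because the fractions have matching volumes and we load equal amounts of each, we can calculate the pellet's share as its signal divided by the sum of pellet and supernatant signals.

We should ask whether soluble protein could reach the pellet through incomplete lysis, trapped liquid or precipitation during extraction. Some will, but to create a false difference it would have to affect the mutant samples much more than the wild type. Both are in the same cell line and receive the same treatment, and COS7 cells lyse readily in detergent. We therefore expect a modest shared background. Probing for a soluble protein such as GAPDH would show whether that background is small and equal.

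We might also wonder about expression, since transient transfection can push even a well-folded protein into aggregates. To erase the contrast, it would have to make most of the wild type insoluble, which is unlikely after 18 hours for a protein we are told is largely soluble. Taking a share within each sample also handles ordinary differences in transfection efficiency, and the untransfected control identifies any nonspecific bands.

So we expect R43W to have a clearly larger share of its V5 signal in the pellet, with wild-type Tks4 mostly in the supernatant. The mutant needn't be entirely insoluble, because monomers and small oligomers can stay in the supernatant, and its total signal may be lower if some is degraded. Neither changes the predicted direction.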